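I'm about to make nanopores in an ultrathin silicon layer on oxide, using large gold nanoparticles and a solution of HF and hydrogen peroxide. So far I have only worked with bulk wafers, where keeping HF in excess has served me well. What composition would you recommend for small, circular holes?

Aim for roughly 16–20 mM peroxide in 19 M HF. Fresh water, 49% HF and 30% peroxide at 160:320:1 by volume gives the upper value. This can kill through skin contact, so full HF precautions are essential.

Excess HF alone won't ensure circular holes in 12–18 nm films. With peroxide around 0.15 M, large particles move horizontally and open narrow slits, sometimes micrometers long. The safe range for roundness is only loosely established, so examine a test piece over several micrometers by SEM. If it shows slits, halve only the peroxide.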